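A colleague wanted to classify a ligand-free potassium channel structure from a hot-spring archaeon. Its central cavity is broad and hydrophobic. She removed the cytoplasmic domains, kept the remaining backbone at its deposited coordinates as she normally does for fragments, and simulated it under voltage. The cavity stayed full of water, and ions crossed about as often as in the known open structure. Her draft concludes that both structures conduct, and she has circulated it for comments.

The conclusion does not yet follow, because a closed channel could give the same result. Hydrophobic cavities may expel water only after their inner helices shift slightly together and turn nonpolar residues inward. Her restraints forbade that movement, whatever the side chains did.

She should retain restraints only for an initial equilibration of about 50 ns. Both proteins then need at least 200 ns entirely unrestrained and without a field, extended until hydration, cross-pore Cα distances, side-chain directions and hinge hydrogen bonds are steady. She should then measure current in five to ten free replicas of roughly 1 µs (300 mV, 1 M KCl), dividing net transported charge by time.

If the ligand-free pore now has much less water and current than the open one, its relaxed form is non-conducting. She must first exclude lipid intrusion and a damaged tetramer, and show that any contraction is modest, reproducible and absent from the control. Her existing runs remain useful as a separately reported description of the deposited geometry. Neither set establishes the physiological closed state.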